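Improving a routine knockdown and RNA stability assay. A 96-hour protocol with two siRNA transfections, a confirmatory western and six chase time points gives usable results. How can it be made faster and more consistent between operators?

Your best bet is a single reverse transfection with the chase at 48 hours, which removes two days and several handling steps.

1. Test the shorter knockdown first. Start with 10 nM siRNA and blot at 48 and 72 hours alongside your current protocol. Take the earliest time giving equivalent depletion, keeping the second transfection only if the protein persists.

2. Standardise the cells. Use one frozen bank, a fixed passage range and counted seeding to reach about 70% confluence at the chase.

3. Try four time points. Aim for zero and roughly half, one and two half-lives, extending the last if knockdown stabilises the RNA. Refit old data with those points, and keep six if the estimates shift or decay is biphasic.

4. Simplify harvesting. Use single-use aliquots of chase reagent and one plate per time point, lyse directly in the well and record actual times. Freeze the lysates and extract them together.

5. Run the western afterwards. Freeze a parallel well at time zero from every experiment and blot in batches.

6. Share one analysis template. Fix the stable reference RNA, fitting method and acceptance criteria, such as 80% depletion.

Before switching, have two operators run the new version from the same cell suspension. If their half-lives differ by more than your usual replicate scatter, swap lysates to separate culture and chase differences from extraction and qPCR.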